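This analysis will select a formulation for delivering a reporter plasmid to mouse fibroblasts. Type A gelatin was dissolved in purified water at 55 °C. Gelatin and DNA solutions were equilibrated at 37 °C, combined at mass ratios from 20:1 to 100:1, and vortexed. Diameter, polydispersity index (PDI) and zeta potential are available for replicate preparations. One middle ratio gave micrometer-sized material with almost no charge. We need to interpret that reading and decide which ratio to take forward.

Oversized, uneven particles can result when plasmid is added to gelatin that is still near 55 °C, and a series made that way should be remade before a ratio is chosen. Here, both solutions were at 37 °C when combined. The higher temperature served only to dissolve the gelatin, so we will analyze the series as an ordinary ratio screen.

We will plot mean diameter, PDI and zeta potential against ratio, showing the spread among preparations, and identify where the charge changes sign. The large material at that point will be interpreted as aggregation near neutrality, where particles have little electrostatic repulsion. It will remain in the report as a real feature of the series.

We will then choose a measured ratio slightly above or below neutrality with a diameter of 150–200 nm and a PDI close to 0.2. If several qualify, we will prefer the most reproducible. We will not infer performance at untested ratios, since aggregation can occur between two acceptable ones. No batches need remaking on account of temperature.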